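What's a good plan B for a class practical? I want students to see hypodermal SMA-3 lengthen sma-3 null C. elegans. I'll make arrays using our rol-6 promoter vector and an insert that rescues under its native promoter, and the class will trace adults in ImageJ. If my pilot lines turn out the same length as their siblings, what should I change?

A defective insert would be most people's guess, but yours already rescues. Look instead at choosing a promoter by tissue alone. Knowing where a promoter fires doesn't tell you whether it provides a given protein at the times that protein has to act.

Yours normally makes cuticle collagen. Like dpy-7, it can be demonstrably active in the hypodermis and still produce no length gain with a Smad. Cycling with the molts is one untested explanation. Your students would go home believing that the hypodermis doesn't matter.

Switch to elt-3, since raising the rol-6 dose is unlikely to help. Gains of roughly 20% are plausible, but labs disagree about these promoters, so verify several lines before term. Also try myo-2 and marg-1 driving sma-3 in the pharynx, with and without your original construct. It can add substantial rescue there despite failing alone. If your pilot confirms that, give the class both sets of lines to compare.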